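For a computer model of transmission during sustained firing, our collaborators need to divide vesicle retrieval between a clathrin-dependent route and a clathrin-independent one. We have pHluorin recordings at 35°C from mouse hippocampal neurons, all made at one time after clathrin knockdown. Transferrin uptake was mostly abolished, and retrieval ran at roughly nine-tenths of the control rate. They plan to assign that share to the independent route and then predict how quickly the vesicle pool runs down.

Withhold that parameter until you have retrieval rates across measured clathrin levels, down to a tenth of normal or lower.

To see why, write the observed rate as v(c) = I + D(c), where c is residual clathrin, I is any independent contribution, and D is the dependent one. The proposed assignment assumes D(c) = 0. Transferrin cannot establish this, because it is already largely blocked at c ≈ 1/4, where retrieval remains near normal. At c ≈ 1/8, retrieval collapses, including at physiological temperature. Your rate could thus be mostly D, and the model would credit it to the wrong route.

Obtain c by dividing background-corrected somatic staining in transfected neurons by that in untransfected neighbors, daily once c nears 0.3. Obtain v from the initial decay of (F − baseline)/(peak − baseline). Plot v and matched transferrin uptake against c.

Validate any collapse with wild-type rescue, acid quenching and staining for other endocytic proteins. Treat the lowest rate as a tentative ceiling on I, since clathrin remains and prolonged depletion may act indirectly. These recordings leave ultrafast endocytosis unresolved. Reports conflict, so fit your own curve before simulating rundown.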